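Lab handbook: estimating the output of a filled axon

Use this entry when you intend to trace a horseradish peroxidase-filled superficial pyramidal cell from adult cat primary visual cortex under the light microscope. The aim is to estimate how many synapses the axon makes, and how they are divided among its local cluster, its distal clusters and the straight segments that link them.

1. Tally cluster boutons and linking swellings separately at 100×, including the tiniest. Only about half the linking swellings are synaptic, the rest being bulges with mitochondria and no vesicles.
2. Count each cluster bouton once, since almost all form synapses.
3. Multiply the linking tally by 0.4 and by 1, because light microscopy cannot identify the synaptic ones.
4. If your conclusion changes between those limits, sample both compartments by serial electron microscopy, which shows synapses directly, and use the measured fractions, expecting about half on links. Otherwise, report the cluster count and the linking range.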